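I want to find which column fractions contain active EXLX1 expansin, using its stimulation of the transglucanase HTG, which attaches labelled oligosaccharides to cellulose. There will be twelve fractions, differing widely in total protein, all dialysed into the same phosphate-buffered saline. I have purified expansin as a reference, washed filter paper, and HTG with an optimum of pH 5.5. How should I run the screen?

Salt from the column would be most people's concern, but dialysis evens that out. What matters more is that a fraction scores only by raising another enzyme's output. A screen of that kind can be blind even when the enzyme is thriving, since high activity doesn't guarantee high responsiveness.

With HTG as your detector, this happens at its own optimum. For unknown reasons, expansin barely stimulates it at pH 5.5, so you could pour away your best fractions. Stimulation is moderate at pH 6–6.8 and greatest at 4.5.

First test your reference against saline at pH 4.5, 5.5, 6 and 6.8. Screen wherever the blank-corrected ratio is reproducibly largest and counts are well above background, most likely at 4.5. Set that pH in a mock mixture, because the phosphate shifts it.

Put 0.33 mg/ml bovine serum albumin in every tube, too. It appears to keep HTG from being immobilised on the paper, a service that any protein-rich fraction might otherwise perform. Crude fractions are an unvalidated use, so retest the positives with extra albumin, which true expansin stimulation withstands.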